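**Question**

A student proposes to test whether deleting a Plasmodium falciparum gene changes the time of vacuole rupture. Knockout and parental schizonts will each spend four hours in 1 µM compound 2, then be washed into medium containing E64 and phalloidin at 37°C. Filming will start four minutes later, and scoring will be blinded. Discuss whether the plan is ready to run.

**Model answer**

Both groups are timed in the presence of a substance that acts on the process under study. Assay additives can change rates, and need not change them equally in different strains. Thus the unlabelled metal used to reveal bacterial metal export can slow tracer loss from a sensitive strain, possibly by overloading it, while sparing a resistant one.

E64 is the additive here. Both lines may look slow, and a real difference may shrink until the gene is declared irrelevant.

Specifically, E64 does more than block host rupture. It can make the preceding vacuole rupture and poration take around twice as long, by an unknown mechanism. Evidence for masking is limited, and laboratories report mixed results, so both effects need checking.

The student should remove E64 from the timing experiment, pilot to about 30 minutes, and choose the window from those films. Cells already ruptured in the first frame must count as early events. A separate E64 arm, repeated across independent experiments, should show whether the drug delays vacuole rupture or narrows the knockout's difference from its parent.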